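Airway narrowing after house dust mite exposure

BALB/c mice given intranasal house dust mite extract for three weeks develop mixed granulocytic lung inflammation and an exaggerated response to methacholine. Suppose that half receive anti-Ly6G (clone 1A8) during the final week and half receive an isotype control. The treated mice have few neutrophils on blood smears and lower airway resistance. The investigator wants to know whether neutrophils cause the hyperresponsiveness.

Count eosinophils before crediting neutrophils. In allergic lungs, many eosinophils can express Ly6G and be lost after 1A8. Gate them without Ly6G, as CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter. From absolute counts, percent loss is 100 × (1 − treated / isotype).

Preserved eosinophils support a neutrophil role. If they fall, add anti-CCR3 with its own isotype control, confirming that it spares neutrophils and removes eosinophils at least as thoroughly. Unchanged resistance then points to neutrophils, whereas lower resistance means eosinophil loss could explain both results.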